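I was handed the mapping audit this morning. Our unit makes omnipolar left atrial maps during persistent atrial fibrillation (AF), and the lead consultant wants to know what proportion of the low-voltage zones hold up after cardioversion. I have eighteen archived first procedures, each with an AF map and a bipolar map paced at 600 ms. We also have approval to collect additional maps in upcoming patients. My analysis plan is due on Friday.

I could overlay the archived pairs and call every missing zone false. But what would a missing zone mean? Those atria went from several activations a second to fewer than two. Muscle that only struggles when driven quickly would recover its voltage, and I would blame the AF map for detecting it. That could account for the great majority of the disappearances, so I need an organised rhythm near the AF rate.

The archive therefore cannot answer the whole question. I can call its persisting zones fixed, but the others must stay indeterminate.

For new patients, my plan is as follows.

1. I will obtain full bipolar maps at 600 ms and 250 ms between cardioversion and ablation. The slow one goes first in case fast pacing restarts AF. Both will use proximal coronary sinus pacing and identical equipment and settings.
2. I will accept only 1:1 captured beats, and we will pause if pressure drops. Anyone unable to sustain 250 ms gets their fastest tolerated interval recorded and a separate analysis.
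3. I will aim for similar density, several thousand points per map, and pair points within 3 mm along the surface.
4. I will use below 0.5 mV for low voltage and below 0.2 mV for very low voltage everywhere.
5. I will label AF zones fixed if low at 600 ms, functional if low only at 250 ms, and unconfirmed if normal at both.
6. I will report all three counts, then divide fixed plus functional by all AF zones tested at both rates.

The evidence behind this is narrow, so I should check that our AF voltages really lie closer to the fast map than the slow one. I will also vary the overlap needed for a match and try a second pacing site. My report must say that reproducibility establishes neither fibrosis nor benefit from ablation.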